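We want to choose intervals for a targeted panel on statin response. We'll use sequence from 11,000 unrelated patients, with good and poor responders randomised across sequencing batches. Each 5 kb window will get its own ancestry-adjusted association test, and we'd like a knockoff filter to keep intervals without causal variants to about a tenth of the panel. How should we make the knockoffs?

Batch effects would be most people's first worry, but your randomisation deals with them. I would look instead at testing linked things one at a time. An inert candidate looks active when it travels with an active one, and a decoy corrects for that only if it keeps the same company.

If your knockoffs track nearby response variants less closely than real genotypes do, inert windows will beat them, and you'll spend more of the panel on empty intervals than the filter admits.

This probably explains why the obvious generator, a hidden Markov model, can exceed the target false discovery rate with marginal tests. Neither using the recommended 50 states nor dropping rare variants prevents it. Use sequential regression, which keeps to the target in simulation. After clustering tightly linked variants, predict each dosage from correlated neighbours outside its cluster and their existing knockoffs, and add permuted residuals. Build five sets jointly.

Before ordering probes, try this generator with your actual window test on hundreds of traits simulated from your genotypes. Order when the share of selected windows without a planted causal variant averages a tenth or less.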